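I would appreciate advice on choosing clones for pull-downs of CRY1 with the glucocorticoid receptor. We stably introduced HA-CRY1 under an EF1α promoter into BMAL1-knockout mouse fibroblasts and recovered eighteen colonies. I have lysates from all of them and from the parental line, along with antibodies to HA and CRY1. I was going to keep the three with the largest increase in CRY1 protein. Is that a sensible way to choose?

Yes, it is. Selecting on abundance becomes risky when cells have a working CRY1 feedback loop. There, the transgene inhibits CLOCK-BMAL1, lowering endogenous CRY1 and its protective PER partners, so an active clone may show no gain in total protein. Your fibroblasts lack BMAL1, which removes the activity that the added CRY1 would repress to cause those losses. An ordinary expression screen suits them.

Run equal amounts of lysate from the eighteen clones beside the knockout parent. Use anti-HA to confirm a product of the expected size, and drop clones with absent or truncated protein. Then quantify the anti-CRY1 signal at an unsaturated exposure, normalize it to a total protein stain, and divide by the parental value.

Take the three highest expressers that grow normally, and repeat the blot after several passages to confirm that expression holds. Freeze early stocks. Before scaling up, try a small HA immunoprecipitation from each, with parental lysate as the negative control, to make sure you recover enough bait.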